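Dear student,

A fission yeast microscopist would naturally trust a fluorescent spindle motor if the strain grew well and made its usual four spores. Yet such tags can partly disable motors and distort spindles in the first meiotic division. Spore counts conceal this, because faulty spindles often finish the job anyway.

RNA imagers face something similar with the guide that directs Cas13 to a transcript. Dye on the end that the protein grips can prevent labelling, probably by spoiling folding or recognition, although the injected guide still glows. In each case the label changes one activity, and the convenient check measures another.

Keep both in mind for your next experiment.

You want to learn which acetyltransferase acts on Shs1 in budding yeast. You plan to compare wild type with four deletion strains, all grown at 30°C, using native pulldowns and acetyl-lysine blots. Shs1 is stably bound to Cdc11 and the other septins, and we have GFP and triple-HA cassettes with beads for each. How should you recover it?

Either cassette, placed on Shs1, would make it the counterpart of the motor or guide. Healthy growth would be your spore count, telling you nothing about acetylation. As it happens, C-terminal GFP strongly depresses the Shs1 signal, and triple HA appears to do so too, by a mechanism still unknown. With wild type already near background, losing the responsible enzyme might make no visible difference, and you would cross it off.

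The guide has a safe end, but none is established for Shs1. Keep it untagged, and introduce Cdc11-GFP into all five strains. Wash the captured complexes in 300 mM sodium acetate with 0.5% NP-40, and separate Shs1 from Cdc3 on 7.5% gels. Use part of each eluate for silver staining and the rest for blots, then rank the strains by acetylation signal divided by Shs1 recovered.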